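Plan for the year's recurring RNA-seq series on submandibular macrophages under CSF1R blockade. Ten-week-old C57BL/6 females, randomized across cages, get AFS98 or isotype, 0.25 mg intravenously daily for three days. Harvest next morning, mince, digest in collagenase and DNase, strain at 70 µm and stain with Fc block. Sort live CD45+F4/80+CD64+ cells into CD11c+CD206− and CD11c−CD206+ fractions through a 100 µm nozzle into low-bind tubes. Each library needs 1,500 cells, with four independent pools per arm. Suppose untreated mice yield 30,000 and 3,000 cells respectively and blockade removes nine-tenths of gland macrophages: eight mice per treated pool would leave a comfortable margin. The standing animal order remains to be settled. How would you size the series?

The scarce fraction sets the size of this series. On your assumptions, eight treated mice give 24,000 CD11c+ cells and 2,400 CD206+ cells, against 1,500 needed per library. Sorting losses would erode that margin, though not if your starting figures are already sorted yields. The nozzle and low-bind tubes suit these numbers, and AFS98 should not mask your gates because you are not staining for CSF1R.

The weak step is applying the overall depletion to both fractions. CD206+ cells make up only about 9 percent of the 33,000, so a nine-tenths total loss mostly describes the CD11c+ cells. The minor fraction could disappear completely while the major one fell by 89 percent, and the total would look the same. These populations may differ in CSF1R dependence, turnover and antibody exposure. CD206+ macrophages often lie near vessels, so three days of intravenous dosing could plausibly hit them harder, although findings in this gland vary between labs and include relative sparing as well as marked loss.

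There is little room for that difference. Eight mice fall short once CD206+ depletion exceeds about 94 percent. As rough illustrations, 95 percent depletion leaves 150 cells per mouse and requires ten mice per pool, 98 percent requires twenty-five, and 99 percent requires fifty, all without any reserve. Across four pools, your 32 treated mice could become 40, 100 or 200 per run. Controls are not limiting, since one mouse supplies about twice the requirement.

I would hold the standing order until you have run one small pilot, with roughly four to six mice per arm, using the exact dosing and sort and counting recovered cells in each fraction. Size treated pools by dividing about 2,400 by a conservative per-mouse CD206+ yield. Around 300 cells would justify eight mice, whereas a few dozen would probably make that library impractical. I can't be sure this subset is more sensitive, but I'm confident that ordering from total depletion risks a year of underfilled samples.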